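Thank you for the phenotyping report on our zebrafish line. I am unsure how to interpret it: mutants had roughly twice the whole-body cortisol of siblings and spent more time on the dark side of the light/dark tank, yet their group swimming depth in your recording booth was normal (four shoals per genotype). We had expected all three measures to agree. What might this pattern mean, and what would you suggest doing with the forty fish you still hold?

The likeliest reading is that your mutants have a heightened stress or anxiety-like phenotype that the group test missed. Our booth may be responsible: an enclosure can hide even strong bottom-dwelling without shifting wild types, probably by providing shelter. How many lines respond this way is unknown, so yours needs checking directly. Four shoals per genotype can only reveal very large differences in any case. Company also calms zebrafish, and depth and dark preference often disagree because they measure different responses. Altered vision is another possible explanation for the dark preference.

Assuming roughly twenty fish per genotype, we suggest the following:

1. We would first review the existing videos minute by minute for depth, spacing, speed and freezing. Averages can hide an early dive, and siblings already near the bottom would mask any increase.

2. We would film each shoal both in the booth and uncovered on a table mid-room, in counterbalanced order, matching tank, water depth and brightness. Mutants swimming deeper than siblings only when exposed would suggest masking, although two shoals of ten per genotype make this a pilot.

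3. After a week of rest, we would test all forty individually in a six-minute novel tank trial, blind and in randomised order. Deeper swimming in lone mutants would support an anxiety-like phenotype masked in the group test. Normal depth throughout would suggest a more specific response to light and justify an optomotor check of vision.

4. After two weeks of rest, we would measure cortisol at the same time of day, taking half of each genotype undisturbed and half fifteen minutes after a standard stressor. This separates a raised baseline from an exaggerated response.

Whole-body cortisol sampling is terminal, so please reserve any breeders first. If group depth is central to your question, it would need a new cohort of about ten to twelve shoals per genotype, tested in both settings.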